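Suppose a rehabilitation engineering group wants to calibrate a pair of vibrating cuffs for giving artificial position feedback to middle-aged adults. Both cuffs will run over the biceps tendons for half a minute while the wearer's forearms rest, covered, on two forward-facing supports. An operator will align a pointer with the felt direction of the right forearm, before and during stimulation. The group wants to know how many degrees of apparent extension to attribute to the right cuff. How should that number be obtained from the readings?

Begin with what a reading contains. Let B be the judged elevation of the right forearm before vibration, and V the judged elevation 30 seconds into it. Biceps vibration makes the elbow feel more extended, so the illusion is I = B − V. Any constant pointing error cancels in this subtraction.

Let R be the illusion with only the right cuff running. With both running, write I = R − C, where C is the reduction contributed by the left arm. Subtracting the baseline cannot remove C, because it appears only once vibration starts.

The obvious calibration assumes that using a pointer makes C zero. Yet in young men with hidden, still, parallel forearms, C averages about 2–3° during prolonged biceps vibration. That is roughly a fifth of R, giving I ≈ 0.8R.

To make I approach R, we therefore need a condition in which C is small. Posture supplies it, since most of C disappears when the left forearm points outward at a right angle to the right. This is probably because the brain makes some use of the difference in stretch signals between aligned arms, but the derivation needs only the dependence on posture.

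The procedure follows directly.

1. Turn the left support outward to the perpendicular, preserving its elevation.

2. Cover both arms and record B.

3. Run both cuffs and record V at 30 seconds.

4. Average B − V over rested trials in that same posture.

Middle-aged cuff wearers go beyond the group in which C is known, so measure it for the forward-facing arrangement. With the forearms parallel and the right cuff always running, give each wearer randomised, rested trials with the left cuff on and off. Then C = I(off) − I(on). Include enough wearers to tell about 2° from zero.

Report C separately, and calibrate the right cuff from the trials with the left forearm turned away.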